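Dear student,

Numbers learned from one class drag predictions toward that class. Microscopists who assume that dyes bleach with the cube of two-photon laser power overestimate the damage to fixed DAPI near 590 nm. This DNA stain follows the square at most, for no known reason.

Similarly, physiologists used to human serum credit the transporter ABCA1 with too much of the cholesterol that macrophages release into mouse serum. The mouse version possibly offers less of the acceptor that the transporter favours.

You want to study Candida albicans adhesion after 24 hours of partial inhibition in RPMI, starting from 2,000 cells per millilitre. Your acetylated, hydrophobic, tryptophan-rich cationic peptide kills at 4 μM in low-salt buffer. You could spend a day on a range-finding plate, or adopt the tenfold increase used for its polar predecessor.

The shortcut crosses between classes, so it assigns the old molecule's traits to the new one. The predecessor is your cubic dye or human serum, and probably suffers more from salt. At 40 μM, you could mistake an absence of living cells for poor adhesion.

Take the extra day. On the little evidence available, one analogue can need a thirtyfold increase while a tryptophan-rich relative inhibits sparse cultures with none, so your sublethal dose may be under 4 μM. Cover 0.4 to 100 μM in doublings, matching medium, density and time. Begin at a quarter to a half of the level that removes 90% of metabolic activity, and confirm substantial growth before testing adhesion.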